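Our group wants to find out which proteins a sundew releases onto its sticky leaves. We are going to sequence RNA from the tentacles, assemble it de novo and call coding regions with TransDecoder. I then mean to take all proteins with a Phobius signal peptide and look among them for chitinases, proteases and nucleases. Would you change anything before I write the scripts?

Yes, I would have the script retain proteins that have a transmembrane helix near the N-terminus and no signal peptide. Phobius returns that result for some TransDecoder proteins from normally secreted families, as it does among ribbon worm toxin candidates. A sundew chitinase with the same call would vanish before your enzyme search began.

For each retained protein, locate the methionine nearest the helix, cut away everything upstream and write the change to a log. Then call Phobius a second time. Should the helix really be a signal peptide displaced by an overly early start, this gives it a chance to be read correctly.

Whether the approach carries over to a whole plant proteome is something your alignments will need to show. Take a sample of the proteins that gain a signal peptide and compare them with curated plant homologs. Check that the homologs start near the new methionine and are secreted, bearing in mind that many plant hydrolases go to the vacuole.

If the sample passes, keep this step before the filter and search for your enzymes among both the original and the recovered candidates.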